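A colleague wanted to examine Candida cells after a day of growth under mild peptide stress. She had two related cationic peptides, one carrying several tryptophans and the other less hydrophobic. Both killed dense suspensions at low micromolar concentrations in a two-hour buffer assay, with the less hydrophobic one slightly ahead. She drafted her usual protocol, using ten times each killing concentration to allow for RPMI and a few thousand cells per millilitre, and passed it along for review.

The tryptophans stand out, because they suggest that one peptide may tolerate salt much better than its partner. If so, her tenfold increase could leave that culture with no growth to examine.

Salt does weaken these peptides, but her growth experiment also has far fewer cells and a much longer exposure, and suppressing growth is easier than killing 99.9% of a population. These changes can offset a modest salt penalty, so a tolerant peptide may inhibit almost completely at its unadjusted buffer concentration. A sensitive relative can need some thirty times its own, even if it led in buffer.

I would revise the protocol as follows.

1. Classify each peptide by whether it still kills in phosphate-buffered saline. Increasing helicity with salt in circular dichroism is supporting evidence. Composition is only a clue.
2. Measure XTT reduction across twofold dilutions from about 0.4 to 100 μM, using the intended medium, inoculum and duration. Read off each IC90, where metabolic activity falls by 90%.
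3. Begin at a quarter to a half of each IC90, moving down the curve if more biomass is needed.
4. Should a pilot be impossible, give the likely tolerant peptide a quarter to a half of its buffer killing concentration. Give the sensitive one roughly 8 to 15 times its own.
5. Grow a dilution plate beside the main cultures. Before using the samples, verify substantial growth that falls short of the untreated control, and check that most cells exclude a membrane-impermeant dye.

The fallback doses are extrapolated from very limited C. albicans evidence, and the link to structure is correlational, which makes the last step essential. She should also titrate afresh for dense cultures, biofilms or plasma, where much more peptide may be needed or activity may disappear.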